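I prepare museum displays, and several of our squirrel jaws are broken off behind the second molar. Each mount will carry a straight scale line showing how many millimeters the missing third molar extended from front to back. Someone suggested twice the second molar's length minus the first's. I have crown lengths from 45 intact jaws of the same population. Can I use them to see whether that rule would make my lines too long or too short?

You can, and the lengths you have are enough. For every intact jaw, subtract the predicted length from the observed one, giving E = L3 − (2L2 − L1). Average these errors and resample the jaws to obtain a 95% bootstrap interval. If it lies above zero, the rule draws lines too short on average, and if it lies below zero, too long. Where there is a clear bias, add the mean error to your estimates. The spread of individual errors tells you how approximate any one line will be.

This formula takes more care when someone uses it to claim that a third molar is larger or smaller overall than development predicts. Size could then mean either crown length or crown area, and the two can point in opposite directions when widths differ along the row. That claim calls for both analyses.

Your line represents a front-to-back distance in millimeters, so the quantity is already fixed. No result for area could change how long it should be. Check the rule on lengths and mark the lines as estimates.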